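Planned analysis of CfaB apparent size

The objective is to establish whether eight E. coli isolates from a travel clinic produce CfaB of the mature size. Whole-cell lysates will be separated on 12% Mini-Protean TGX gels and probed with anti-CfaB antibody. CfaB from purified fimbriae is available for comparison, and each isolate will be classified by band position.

The customary comparison with pure protein would misclassify normal isolates, because CfaB runs more slowly in E. coli whole-cell lysate. Each gel will therefore carry 500 ng of purified CfaB in CfaB-negative lysate, matched to the isolates in buffer and cell density, which brings the standard to about the native position. The same amount of pure CfaB and the negative lysate alone will run alongside, with all volumes equal. Isolates aligning with the mixture will be classified as mature-sized, even when they lie above the pure standard.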